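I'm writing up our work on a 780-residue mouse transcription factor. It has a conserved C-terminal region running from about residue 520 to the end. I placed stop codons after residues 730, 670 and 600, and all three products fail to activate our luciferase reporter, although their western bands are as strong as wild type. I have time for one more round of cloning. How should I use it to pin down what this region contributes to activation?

Spend it on proteins ending near residue 520, for instance at 510, 520 and 535, after checking that boundary in a structure prediction. Your shortest product still contains about 80 residues of the region. An incomplete fold like that can inactivate a protein that looks perfectly healthy on a western, and activity sometimes reappears once it is trimmed away. You have yet to ask whether the first 520 residues work alone.

In the same round, clone the C-terminal region separately and make a few short alanine substitutions at its conserved positions in the full-length factor.

Run two independent isolates of each, with enough replicates to separate low activity from empty vector. Include any that look mostly cytoplasmic. Plot background-corrected luciferase, as a percentage of wild type, against the last residue retained.

Even a partial return near 520 means that this reporter can be activated without the region, although endogenous genes may differ. If all three new truncations stay inactive while accumulating and binding DNA, you have reasonable support for a requirement, and the substitutions can help locate it.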